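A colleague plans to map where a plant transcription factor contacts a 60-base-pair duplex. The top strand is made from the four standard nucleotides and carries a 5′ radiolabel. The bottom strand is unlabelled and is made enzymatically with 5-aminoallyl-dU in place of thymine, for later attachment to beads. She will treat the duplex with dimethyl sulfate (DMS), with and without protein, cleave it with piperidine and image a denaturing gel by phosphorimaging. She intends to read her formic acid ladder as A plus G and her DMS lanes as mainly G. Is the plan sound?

The plan is sound, and her reading of the lanes is the right one.

The aminoallyl-dU deserves a moment's thought. Enzymatically made aptamer DNA containing this analogue is cleaved at modified residues in both the formic acid/piperidine and DMS/piperidine reactions. When such a strand is the one being imaged, those positions give bands in both lanes and can be mistaken for guanines, throwing off the numbering of later bands.

Here, however, the label is on the top strand, and all the aminoallyl-dU is in the bottom strand. The denaturing gel separates the two, and the phosphorimager detects only fragments that retain the radiolabel. Any pieces of the bottom strand are invisible, wherever it breaks. Every band she sees comes from ordinary DNA.

She can therefore work in the usual order.

1. Anneal the strands and divide the duplex into matched samples with and without protein, so that differences between lanes reflect the added protein.
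2. Treat both briefly with DMS under the same conditions, keeping the reaction light enough that most labelled strands remain full length. Quench and precipitate the DNA.
3. Treat a separate portion of the labelled top strand with formic acid, and recover it for the ladder.
4. Cleave all samples in 1 M piperidine at 90 °C for 30 minutes, remove the piperidine, and run them side by side on the denaturing gel.
5. Read upwards from the shortest fragments, which end nearest the label. Match ladder bands to A and G in the top-strand sequence and DMS bands mainly to G, expecting gaps at T and C.
6. Allow for differences in loading, then identify the guanines whose bands weaken when protein is present.

She needs no additional band assignments or controls on account of the bottom strand. She should run the experiment as written.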